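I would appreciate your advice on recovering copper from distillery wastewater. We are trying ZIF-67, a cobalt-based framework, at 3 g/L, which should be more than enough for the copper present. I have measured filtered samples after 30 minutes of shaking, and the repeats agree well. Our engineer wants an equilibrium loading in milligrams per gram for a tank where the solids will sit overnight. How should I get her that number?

You need to follow the copper for at least as long as the solids will sit in that tank. A framework that changes in solution can take up metal rapidly and later let part of it go, so your present figure is not necessarily conservative. Good repeats and an ample dose offer no protection against this.

The related material ZIF-8 can finish about 20–25% below its 30-minute uptake in copper chloride, probably through weak binding and structural breakdown. That behaviour has not been seen consistently across laboratories, and you should establish whether it occurs with your solid and wastewater, and how large it is.

1. Set up three bottles per time point, using real wastewater at the intended dose. Stop them after 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, 6 hours and 24 hours, filtering at once. The late bottles matter most.

2. Work out each loading from q = (C₀ − Cₜ)V/m. Enter the original and remaining copper concentrations in mg/L, the volume in litres and the starting powder mass in grams. Treat C₀V/m purely as an upper limit.

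3. Draw the curve of dissolved copper over time. A trough followed by a recovery exceeding the spread among bottles means copper is coming back out.

4. Give your engineer the loading from the final flat stretch, where several successive points match within error. Add later samples if necessary. Identify any earlier high point as transient, and keep the contact time attached to your existing figure.

5. If loading drops, do not rely on a pseudo-second-order capacity, because that model allows only increases. Curvature in a plot of t/q against time t should also make you cautious.

6. Run powder diffraction before and after contact. Weigh and digest the recovered material, then account for both copper and cobalt across solid and liquid. If the phase is different, tell her that the overnight loading belongs to the altered solid.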